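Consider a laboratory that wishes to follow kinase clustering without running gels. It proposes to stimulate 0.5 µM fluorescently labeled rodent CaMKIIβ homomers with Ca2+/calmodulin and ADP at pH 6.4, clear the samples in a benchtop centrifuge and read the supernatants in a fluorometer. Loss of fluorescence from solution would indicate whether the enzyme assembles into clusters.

Changing the detector does not change the separation, since protein leaves the supernatant only if the spin removes it. For unlabeled adult-type rodent β at this concentration, induction produces little extra pellet at 16,000 × g and a clear increase at 100,000 × g. A benchtop spin that serves well for CaMKIIα could thus leave the fluorescence unchanged despite a real response. A label may alter the behavior, so start with the higher force and check once against an immunoblot of unlabeled β.

Use pre-cleared enzyme and induce for 5 min at room temperature. In parallel, prepare non-induced samples containing 50 mM EGTA and no calcium, calmodulin or ADP, at both pH 7.4 and pH 6.4. Save an unspun portion of each, and centrifuge the rest at 100,000 × g for 30 min at 4 °C.

Calculate the fraction removed as 1 − (supernatant fluorescence/unspun fluorescence), using blank-corrected readings in matching buffer. Some free holoenzyme may also sediment at this force, so report the induced loss relative to the identically spun controls.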